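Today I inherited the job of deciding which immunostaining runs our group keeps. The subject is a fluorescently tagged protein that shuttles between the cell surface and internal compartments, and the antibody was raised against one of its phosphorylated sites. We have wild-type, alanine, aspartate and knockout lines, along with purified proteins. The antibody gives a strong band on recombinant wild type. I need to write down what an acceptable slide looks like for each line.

I am tempted to require staining in wild type and none in the mutants. But the tag shows all the protein, while the antibody shows only the modified fraction. If phosphorylation accompanies departure, the brightest membrane could be blank on a perfect slide. The recombinant band says nothing about phosphorylation in cells. Meanwhile, aspartate cannot be erased by phosphatases, so a recognized mimic could stain where wild type does not.

I will first blot wild-type, phosphatase-treated, alanine and aspartate proteins together. Many antibodies ignore mimics, so mine becomes a candidate positive only if it is detected while the dephosphorylated and alanine forms are weak or blank.

If the alanine variant internalizes slowly, I will look inside the cell. I will stain with and without a trafficking block, treating the negatives identically, and score intensity and tag overlap separately for surface and interior. The knockout must also lack relatives sharing the epitope.

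Once independent runs establish these controls, a pass means that mimic staining follows its tag, trapped wild type gains internal signal, and negatives do not. A blank untreated surface is acceptable.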